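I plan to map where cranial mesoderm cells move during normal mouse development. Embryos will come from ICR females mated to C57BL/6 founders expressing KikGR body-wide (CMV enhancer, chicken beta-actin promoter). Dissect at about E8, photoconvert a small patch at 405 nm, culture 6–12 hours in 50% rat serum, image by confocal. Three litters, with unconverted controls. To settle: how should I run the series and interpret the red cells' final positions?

Run the series as planned, and read the red cells as the original patch and its descendants. Their final positions show where that tissue moves over 6–12 hours.

Select green embryos, keep the yolk sac intact, and record somite number, since E8 littermates vary. Convert one patch per embryo at a defined position, using the lowest dose that gives clear red signal. Take a stack immediately to record which cells are marked, including any ectoderm along the light path. Culture at 37°C with appropriate gassing, and image at intervals alongside stage-matched unconverted littermates.

Could conversion or culture distort normal movement? Either would have to injure the patch or slow development. Brief 405 nm exposure of a small area is unlikely to do so, and 50% rat serum supports embryos well over this short period. The unconverted controls cover the light exposure, while somite addition, roughly one pair every two hours, and head fold elevation show whether culture is on schedule.

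Red KikGR lasts through the one or two divisions expected, and it does not pass between neighbouring cells. Marked cells also make new green protein, so score them by the red channel.

Measure the direction, distance and spread of red mesenchymal cells against the midline, neural folds and first somite. Treat each embryo as a replicate and compare across the three litters. The resulting map shows normal displacement, combining active migration with movement of the surrounding tissue.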